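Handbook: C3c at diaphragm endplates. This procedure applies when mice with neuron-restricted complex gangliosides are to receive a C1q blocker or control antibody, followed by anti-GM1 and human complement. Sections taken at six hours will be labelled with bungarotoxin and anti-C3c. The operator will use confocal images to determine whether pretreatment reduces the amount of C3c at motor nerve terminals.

Neurofilament in this model needs scoring by shape, since it can fragment and still stain. Here the target is C3c, whose intensity separates protected from unprotected animals.

1. Stain and image all groups together without saturation, so that brightness is comparable.
2. Outline endplates using bungarotoxin alone, so that C3c does not influence selection.
3. Measure background-corrected C3c intensity within each outline to estimate deposition.
4. Average within each mouse, because animals are the replicates.

Compare the groups on mean C3c intensity as usual.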